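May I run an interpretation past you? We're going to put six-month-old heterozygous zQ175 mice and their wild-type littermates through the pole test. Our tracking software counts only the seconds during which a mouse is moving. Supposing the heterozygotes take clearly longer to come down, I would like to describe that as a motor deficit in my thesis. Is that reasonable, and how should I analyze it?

Yes, that is reasonable. Pole times mislead when impaired mice finish early, as BACHD and young N171-82Q mice can. Labs differ on this, which is why you check the direction on your own apparatus.

Your supposed result would supply that check. The mutants would be slower with pauses already excluded, so time spent hesitating couldn't explain it. Slower descent is also the expected pattern in zQ175 heterozygotes at this age. Average the trials for each mouse, compare genotypes with a two-sided test, and report the slowing as a motor deficit.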